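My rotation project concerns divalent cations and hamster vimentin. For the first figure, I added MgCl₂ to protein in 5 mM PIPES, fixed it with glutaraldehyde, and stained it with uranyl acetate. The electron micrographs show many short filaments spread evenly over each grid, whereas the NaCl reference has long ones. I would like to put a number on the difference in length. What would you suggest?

Measure them from your micrographs. Unwashed slide preparations become necessary with zinc, whose large bundles can be missing from grids. You used magnesium, which gives short filaments that negative staining captures readily, and your grids are well populated.

Calibrate the pixel size, select fields at random, and trace each filament whose two ends you can identify. Record how many cross the image edge, and use montages where needed so that long filaments are not excluded. Plot both length distributions and compare medians across independent reactions fixed after the same incubation time.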